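An immunologist would naturally assume that depleting dendritic cells lowers their count. In inflamed mouse lungs, however, the total can hold steady, because an inflammatory subset expands while the conventional subsets shrink. A successful depletion then looks like a failure.

Geneticists meet a related problem when asking which regulatory proteins have their binding sites disrupted by DNA variants. Testing a whole tissue's accessible DNA together can miss a protein active in one cell type, because irrelevant variants swamp it. Both totals conceal a change in one component.

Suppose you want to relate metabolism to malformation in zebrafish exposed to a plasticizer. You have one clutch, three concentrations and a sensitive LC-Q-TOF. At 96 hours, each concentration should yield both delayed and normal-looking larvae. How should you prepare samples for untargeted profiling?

Each treatment group contains unlike members, whose responses would weaken or cancel if combined.

| Case | Total | Signal | What obscures it |
|---|---|---|---|
| Lung | All dendritic cells | Conventional cell loss | Inflammatory cell gain |
| DNA | All regions | One cell type's sites | Irrelevant variants |
| Fish | Pooled extract | Delayed larvae | Control-like siblings |

Pooling could thus erase the link you want, without improving detection: one larva can yield as many quality-filtered features as ten. Laboratories differ on this, so pilot one, two and ten. If coverage holds, make each replicate one scored larva, freeze-dried and bead-milled in 500 µL of 80% isopropanol. Run 8–12 per condition across phenotypes, and pool only spare controls for quality control.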